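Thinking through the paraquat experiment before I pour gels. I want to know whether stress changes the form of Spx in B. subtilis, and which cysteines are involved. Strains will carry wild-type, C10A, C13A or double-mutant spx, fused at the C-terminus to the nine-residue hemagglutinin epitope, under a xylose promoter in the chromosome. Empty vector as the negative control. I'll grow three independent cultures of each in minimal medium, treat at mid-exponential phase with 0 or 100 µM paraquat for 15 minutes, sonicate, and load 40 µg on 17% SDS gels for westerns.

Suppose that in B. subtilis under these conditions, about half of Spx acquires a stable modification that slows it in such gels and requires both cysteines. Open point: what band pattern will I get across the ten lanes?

Let's follow Spx from the cell to the membrane. With xylose present and no glucose repression, we should make a tagged protein of roughly 16 to 17 kDa. ClpXP normally clears Spx by recognising its C-terminus, and stress slows that turnover, so could our untreated lanes be blank? A tag at that end should hinder degradation, and we are driving expression, so 40 µg ought to give a visible band. Any remaining regulation would change intensity without changing position. Native Spx, if present, is invisible to anti-HA.

Next we sonicate and heat in sample buffer. Here a C10–C13 disulfide could form in air or be erased by reductant. That would matter if the disulfide were our shifted species, but we are supposing a stable modification that slows Spx in these gels, and an intramolecular disulfide usually leaves mobility unchanged or increases it. We therefore have no good reason to expect the upper band to vanish. Harvesting into iodoacetamide would limit thiol reactions after lysis.

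Finally, a small protein can pass through the membrane. To hide one band, that loss would have to differ greatly between two forms of similar size, which is unlikely, especially with a 0.2 µm membrane. Both forms keep the epitope, well away from the cysteines.

So, taking the modification to be paraquat-induced, we expect both empty-vector lanes to have no Spx band. Untreated wild type gives one band at the normal position, and treated wild type gives a doublet of roughly equal intensities, comprising that band and a slower one. All six C10A, C13A and double-mutant lanes give only the lower band, with or without paraquat. Any basal modification would add an upper band to untreated wild type alone. The pattern would show that both cysteines are required, although it would not identify the modification or its attachment site.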